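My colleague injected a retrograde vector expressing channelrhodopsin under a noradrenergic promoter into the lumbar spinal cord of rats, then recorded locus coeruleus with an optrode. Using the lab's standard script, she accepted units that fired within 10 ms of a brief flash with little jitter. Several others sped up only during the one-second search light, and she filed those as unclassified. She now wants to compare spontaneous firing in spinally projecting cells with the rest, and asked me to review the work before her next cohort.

The unclassified units probably belong in the tagged group. Timing rules guard against excitation through synapses, but stimulating noradrenergic cells here appears to inhibit untransduced neighbours. Slow responses are better explained by weak retrograde expression: a cell that reaches threshold in 6 ms with 300 pA needs about 50 ms with 60 pA. Her script can be expected to lose a third to a half of excited cells, keeping the strongest expressers.

I recommend piloting and then fixing this procedure.

1. Search ventrally with light, since spinally projecting cells may be silent. Take two minutes of baseline, looking for broad spikes and a burst then a pause after contralateral hindpaw pinch.
2. Give ten to twenty 1 s blue pulses at about 20 mW, separated by 15–20 s, or longer if firing has not recovered.
3. Pair each pulse's count with that of the second before. Tag units with a consistent increase (paired permutation test, p < 0.01) and matching evoked and spontaneous waveforms. This step determines the label.
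4. Call unaffected or inhibited units untagged when nearby responses confirm illumination. Use ambiguous only for poor isolation, inconsistent responses or questionable light delivery.
5. Give twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability without withdrawing any tag.
6. Confirm that expression is limited to dopamine β-hydroxylase-positive cells. Look for unresponsive units beside tagged ones as evidence against heating or arousal, and test opsin-free rats for light artefacts.

Her comparison group may still contain spinally projecting cells, because labelling is incomplete. Also, the loss estimate is based on few units, the case against indirect excitation comes from young rat slices, and results differ across labs. Such tags lack antidromic confirmation, so she should check slow responders by spinal collision testing wherever individual identity is critical.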